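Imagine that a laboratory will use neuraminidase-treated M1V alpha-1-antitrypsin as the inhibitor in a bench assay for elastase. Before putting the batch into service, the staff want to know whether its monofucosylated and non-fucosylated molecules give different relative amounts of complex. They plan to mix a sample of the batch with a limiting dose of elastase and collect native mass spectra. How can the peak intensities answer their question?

First establish which material the answer must describe. Neuraminidase erases the higher elastase complex ratio of monofucosylated M1V while leaving its fucose attached, so digested protein misleads when it stands in for native protein. Here the treated batch is itself the assay reagent. Measuring it directly is correct, and no untreated reference is needed.

1. Exchange a sample of the batch into 200 mM ammonium acetate and add substoichiometric elastase. Some inhibitor must remain free, because the calculation needs both free and complexed signals.

2. Acquire the spectrum and identify two glycoforms differing only by one fucose, 146 Da. Locate the same pair among the complexes. Matching the rest of the composition keeps differences in branching out of the comparison.

3. Let a glycoform have total amount N, of which a fraction p is in complex. Its complex intensity is C = aNp and its free intensity is U = bN(1 − p), where a and b are the signal responses of the two species.

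4. Divide to obtain R = C/U = (a/b) × p/(1 − p). The amount N cancels, so a glycoform does not appear to bind better merely because it is plentiful.

5. Calculate R for both members of the pair, then take F = R(monofucosylated)/R(non-fucosylated). Both met the same elastase in the same tube. A value above one means that the fucosylated form gives relatively more complex, while a value of one means that they give equal ratios. The response factors cancel only if a/b is the same for both, so describe F as an intensity comparison and not as a binding constant.

6. Repeat with independently prepared mixtures, and compare the distance of F from one with the scatter. Expect a value near one for this preparation.

Report F and its scatter as properties of the treated batch, and use them to answer the staff's question.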